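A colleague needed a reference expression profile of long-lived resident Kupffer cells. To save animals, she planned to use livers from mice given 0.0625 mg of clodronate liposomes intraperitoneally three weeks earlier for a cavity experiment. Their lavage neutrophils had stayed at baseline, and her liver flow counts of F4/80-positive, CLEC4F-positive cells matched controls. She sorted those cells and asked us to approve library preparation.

Accepting matched counts as proof of an untouched population fails here, because replacement Kupffer cells also carry F4/80 and acquire CLEC4F. Although this small dose empties the cavity of macrophages without evident neutrophilia, it also removes most Kupffer cells within 24 hours, and apparently some omental macrophages. Her reference would probably describe many recent monocyte descendants. She should build it from untreated mice. To check her own preparation, she should compare treated and control livers at 24 hours and three weeks, gating without TIM4. Early loss followed by normal totals with proportionally fewer TIM4-positive cells indicates replacement.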